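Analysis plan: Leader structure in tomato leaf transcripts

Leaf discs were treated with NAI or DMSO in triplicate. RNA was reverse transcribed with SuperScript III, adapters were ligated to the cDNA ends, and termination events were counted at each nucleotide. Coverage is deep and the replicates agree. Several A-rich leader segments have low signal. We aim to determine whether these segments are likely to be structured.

We will start with the standard approach of subtracting control stop rates, normalizing all four bases together and folding with the resulting constraints. A common scale can mislead when TGIRT-III reads NAI adducts as mutations, because adenine may then respond weakly even when unpaired. Our libraries count reverse-transcription stops, a readout in which NAI gives strong adenine signal, so that concern does not apply. Adenines will retain their constraints without special correction. Quiet A-rich segments will be reported as probably paired or otherwise protected, like any other quiet segment.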